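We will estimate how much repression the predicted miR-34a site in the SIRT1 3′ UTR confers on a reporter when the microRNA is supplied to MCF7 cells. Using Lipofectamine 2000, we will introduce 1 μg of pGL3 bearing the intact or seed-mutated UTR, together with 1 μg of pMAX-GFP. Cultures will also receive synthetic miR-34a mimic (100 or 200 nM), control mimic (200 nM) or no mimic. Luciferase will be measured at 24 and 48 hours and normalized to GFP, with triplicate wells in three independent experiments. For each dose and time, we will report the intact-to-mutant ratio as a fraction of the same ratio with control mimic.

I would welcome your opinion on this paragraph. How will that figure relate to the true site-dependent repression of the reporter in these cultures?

The proposed figure is a ratio of ratios, and each step removes something different. Normalizing to GFP corrects for differences in transfection between wells. Dividing intact by mutant isolates the contribution of the seed match. Dividing by the control-mimic ratio then removes baseline differences between the constructs, including plasmid preparation quality and repression by the cells' own miR-34a.

The doses deserve a thought, because 100 to 200 nM is a lot of mimic. It could stress the cells or depress expression generally, and miR-34a itself slows proliferation. It might also act on sequences elsewhere in the luciferase transcript, or shift GFP expression. To distort the result, however, such an effect would have to act differently on two reporters that differ by only a few bases in the seed match. Both receive the same mimic at the same dose for the same time. If, for illustration, general effects cut both signals to 70% and the site halved the intact signal again, the ratio would be 0.35 divided by 0.70, which still gives the correct 0.5. The same cancellation makes the 200 nM control a reasonable reference for the 100 nM dose, and the no-mimic wells will show whether the control itself moves the ratio.

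The replication is suitable, with the three independent experiments serving as the units for estimating uncertainty.

The figure should therefore match, within experimental error, the true site-dependent effect of the supplied miR-34a on this reporter at each dose and time. It expresses the fraction of activity remaining, so a value of 1 means no added repression and a value of 0.6 means 40% repression through the site.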